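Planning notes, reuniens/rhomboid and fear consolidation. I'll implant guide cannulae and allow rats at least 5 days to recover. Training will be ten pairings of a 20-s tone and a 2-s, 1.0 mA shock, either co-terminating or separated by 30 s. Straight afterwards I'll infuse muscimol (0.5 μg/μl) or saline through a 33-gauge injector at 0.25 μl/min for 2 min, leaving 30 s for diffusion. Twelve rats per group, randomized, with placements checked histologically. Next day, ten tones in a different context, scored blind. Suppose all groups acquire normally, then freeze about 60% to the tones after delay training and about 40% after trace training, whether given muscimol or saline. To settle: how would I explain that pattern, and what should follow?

A reuniens neuron in this experiment functions normally throughout training and during the transfer to the infusion area. It then meets 0.25 μg of muscimol in 0.5 μl, roughly 4 mM at the tip, and should fall largely silent within minutes. Suppression lasts for a few hours and has worn off by the next day. The neuron is therefore available for learning and retrieval but suppressed during early consolidation, as intended.

One concern is that too little drug reaches it, since a 30-second wait permits some reflux along the track, and histology confirms position alone. However, this concentration far exceeds that needed to activate GABA-A receptors, and the volume is ample for these small midline nuclei. Most of the dose would have to be lost in most rats to create a false null, which is unlikely with slow delivery through a fine injector. Spread into neighbouring thalamus would mainly complicate a positive result.

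Timing is the other concern. The earliest pairings have had many minutes to be processed before silencing begins, and the neuron recovers before much of the subsequent sleep. Cellular consolidation continues for hours, however, so the treatment covers a substantial part of it. A very brief or much later contribution remains outside the test.

The likeliest explanation is that reuniens/rhomboid activity in the first hours after training is not required for next-day tone fear under either procedure. Lower trace freezing is expected because the 30-second gap weakens the tone-shock association, and both 40% and 60% leave room to detect impairment, given low pre-tone freezing. The result should be reported with the confidence interval for the drug effect. The useful next experiment is inactivation before training, with a separate pre-test group, to examine acquisition and retrieval. Testing weeks later would address a role in remote memory.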